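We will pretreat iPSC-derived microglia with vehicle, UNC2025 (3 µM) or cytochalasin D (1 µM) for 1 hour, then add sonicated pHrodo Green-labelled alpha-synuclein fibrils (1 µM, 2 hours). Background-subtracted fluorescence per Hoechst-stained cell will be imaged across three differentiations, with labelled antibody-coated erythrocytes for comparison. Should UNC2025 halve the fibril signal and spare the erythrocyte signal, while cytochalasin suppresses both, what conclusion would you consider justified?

During the first hour, the drug enters the microglia and inhibits its target kinases. Over the next two, the cells bind fibrils, engulf them and deliver them to compartments that acidify within minutes to tens of minutes. The label brightens at that last stage, so the signal reflects both entry and acidification.

A cell treated with UNC2025, a weak base, might therefore ingest normally but keep its cargo in less acidic compartments. To halve the signal, however, the pH shift would have to be substantial, and it should also dim erythrocytes carrying the same label. Their preserved signal makes this unlikely, and also argues against general sickness or loss of engulfment. Suppression by cytochalasin shows that the signal largely depends on actin-driven uptake, with little coming from fibrils resting on the surface.

The cell also experiences more than MerTK inhibition. At 3 µM, UNC2025 can inhibit related kinases, including AXL and TYRO3, as well as FLT3. Sparing Fc receptor-mediated uptake does not distinguish among these, which limits how firmly the receptor can be named without undermining the cargo-selective effect.

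The justified conclusion is that UNC2025 selectively reduces actin-dependent fibril uptake into acidic compartments by about half over two hours, while leaving antibody-mediated phagocytosis intact. This supports a role for TAM-family signalling, with MerTK the leading candidate. Assigning that half specifically to MerTK would require knockdown or knockout.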